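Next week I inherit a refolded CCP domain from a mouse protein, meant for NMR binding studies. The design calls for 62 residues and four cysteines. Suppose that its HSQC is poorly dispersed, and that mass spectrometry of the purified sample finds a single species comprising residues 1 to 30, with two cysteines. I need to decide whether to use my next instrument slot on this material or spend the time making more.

I should remake it. With an intact domain, poor dispersion would prompt another HSQC at 20 μM in 10 mM CHAPS, where refolded TGM-D1 shows many dispersed peaks despite first looking disordered. Here, though, over half the chain is absent, including core strands and two cysteines needed for the native disulfides. No dilution or detergent can supply those residues. I'll release the slot, sequence the plasmid, check for proteolysis during purification, and prepare full-length protein, confirming its mass before I return to the spectrometer.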